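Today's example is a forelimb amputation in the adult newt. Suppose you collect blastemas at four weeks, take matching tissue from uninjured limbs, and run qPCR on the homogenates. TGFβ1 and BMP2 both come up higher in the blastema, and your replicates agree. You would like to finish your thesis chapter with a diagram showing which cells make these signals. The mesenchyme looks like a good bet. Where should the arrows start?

Those numbers arose when you ground up everything in the sample, including its blood. Newt red cells have nuclei, and they carry transcripts for TGFβ1, BMP2 and several matrix metalloproteases. After amputation they collect in dilated capillaries, then clump in blastema vessels. Your signal can therefore rise while every resident cell stays exactly as it was.

Before drawing any arrows, run whole blood beside both tissues. If it is positive, purify the red cells to exclude leukocytes, inspect them under the microscope, and repeat the assay. Include reactions without reverse transcriptase, since nuclei mean genomic DNA.

Now comes the decisive part. Do in situ hybridization on four-week sections, with negative controls for autofluorescence, and identify red cells and vessel walls. Are your positive cells inside a vessel? DAPI alone cannot tell you, because it labels red cells too.

This evidence comes from one newt species, and other labs report mixed results, so check your own animals. Until then, write "enriched in whole tissue" and offer both red cells and resident cells as possible sources.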